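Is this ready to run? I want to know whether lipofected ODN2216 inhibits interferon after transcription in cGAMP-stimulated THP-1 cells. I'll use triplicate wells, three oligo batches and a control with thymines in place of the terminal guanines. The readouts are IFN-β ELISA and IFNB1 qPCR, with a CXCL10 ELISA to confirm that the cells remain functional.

Not yet, because you are asking one protein to speak for thousands. A broad halt in protein production can exempt particular messages, and an exempt one makes badly stressed cells look fine. With CXCL10 as your witness, you could report selective interferon inhibition in cells that are making little protein and losing viability.

CXCL10 is known to escape the translational shutdown that G-rich DNA can cause in THP-1 cells, whereas interferon is silenced. Add a viability assay and untreated wells. If IFN-β falls without its mRNA, run 10–50% sucrose gradients at about eight hours. Polysome loss reveals the global effect, and RT-qPCR of both transcripts across spiked fractions reveals which is spared.

Without gradients, pulse with 1 µg/ml puromycin for ten minutes at six hours and compare the puromycin blot with total protein staining. That answers only the global question, so borrow gradient equipment before making claims about either transcript.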